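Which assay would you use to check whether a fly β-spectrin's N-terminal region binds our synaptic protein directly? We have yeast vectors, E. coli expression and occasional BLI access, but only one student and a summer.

I would use a pull-down with two purified proteins from E. coli, then take a positive to BLI. That tests direct binding and fits a summer. Two-hybrid cannot strictly establish directness, and BLI time is best spent once the proteins behave.

Make three spectrin constructs: the N-terminus through both calponin homology (CH) domains, roughly the first 300 residues, a longer one including the first two spectrin repeats, and that longer one without CH1 and the first helix of CH2. This helix can suppress binding in mammalian β-spectrins even with CH1 gone, and may do so in flies. Align to mouse βII residue 185 for the new start, and choose boundaries from the AlphaFold model so that you do not cut a helix. Put GST on these and His-MBP or His-SUMO on your protein, using only its cytoplasmic regions if it spans the membrane. Induce with about 0.2 mM IPTG overnight at 18°C, and gel filter if possible, because aggregates are a major source of false positives. Have the clones ready before the student arrives.

Incubate 10 to 20 µg of bait on beads with 1, 5 and 20 µM partner for an hour at 4°C, in 20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM DTT and 0.05% Tween 20. Wash three times quickly and stain with Coomassie. Include GST alone, the partner's tag alone and an unrelated protein, since a cut CH2 may be sticky. F-actin cosedimentation is a useful check that the intact constructs are folded. If nothing survives washing, use excess bait with dilute partner and measure depletion from the supernatant, which catches weaker binding.

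For BLI, immobilise biotinylated spectrin on streptavidin sensors and titrate the partner from about 30 nM to 20 µM, with reference sensors. Keep GST off the protein in solution, since dimerisation inflates apparent affinity. Allow four weeks for purification, three for pull-downs and the rest for BLI and repeats.

If your protein is still insoluble by week three, or pull-downs stay blank, switch to two-hybrid in both orientations, including the trimmed construct. It is also the better choice for mapping many fragments. If your protein probably needs phosphorylation, try co-immunoprecipitation from S2 cells. Either would support an association while leaving directness open.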